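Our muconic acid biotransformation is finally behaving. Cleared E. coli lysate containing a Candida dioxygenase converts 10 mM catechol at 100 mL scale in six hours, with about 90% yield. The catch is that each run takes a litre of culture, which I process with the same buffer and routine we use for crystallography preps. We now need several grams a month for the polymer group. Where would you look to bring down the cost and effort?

I would try whole cells first. Catechol enters E. coli readily, the enzyme needs only oxygen as a cosubstrate, and muconate can be recovered from the supernatant. That removes lysis, clarification and the crystallography buffer together.

You currently get about 0.13 g per litre of culture, so 5 g would take nearly 40 litres. Your average rate is only 2.5 µmol per minute from that litre, very low for a well-expressed dioxygenase, which suggests lost activity or limited oxygen.

Split one fresh harvest into washed cells, your usual lysate, and lysate made in plain 50 mM phosphate at pH 7.5. Compare initial rates per amount of culture, following A260 in spun, diluted samples. If plain lysate beats your usual one, an additive is inhibiting it. Suspect any protease inhibitor tablet first, since even cOmplete EDTA-free can almost abolish the activity of a yeast catechol dioxygenase. Yours may differ, so check by adding it back to plain lysate. Reductants and glycerol are probably unnecessary expenses anyway, and reductants or EDTA can disable the ferric site. If doubling the catalyst barely raises the rate at working scale, improve aeration.

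For production, start with cells at an OD600 of 10 in that phosphate buffer at 25 to 30°C, shaken hard in a baffled flask no more than a fifth full. Feed fresh catechol in 2 to 5 mM portions as it is consumed, since excess harms the catalyst and browns. Hold the pH near 7.5 with NaOH, allowing about two equivalents per catechol. Reaching 50 mM product in 500 mL would give 3.5 g, potentially a month's supply. Try reusing the cells too.

If intact cells are slow, try freezing and thawing a portion, or fall back on unclarified lysate made that day in plain buffer. Freezing can inactivate the extracted enzyme, so check that a thawed test pellet keeps its activity. If it does, grow one large autoinduction batch and freeze pellets in portions.

Higher titres also simplify recovery. Remove the cells, chill, acidify to about pH 2, and promptly filter, wash cold and dry. Ask the polymer group which isomer they need, because acid and warmth convert cis,cis-muconic acid to cis,trans.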